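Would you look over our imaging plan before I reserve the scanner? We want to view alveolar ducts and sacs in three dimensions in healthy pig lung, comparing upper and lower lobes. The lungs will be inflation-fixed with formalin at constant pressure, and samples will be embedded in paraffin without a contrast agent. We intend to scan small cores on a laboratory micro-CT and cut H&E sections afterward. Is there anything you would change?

Your preparation suits the job. The time to reconsider wax is when it hides the features you need, as can happen with sinusoids in liver. There, an optimized paraffin pilot that still lacked contrast would be a reason to try freeze-drying. You are imaging alveolar architecture in lung, which laboratory micro-CT resolves in unstained paraffin.

I would proceed like this.

1. Fix all lungs at the same pressure and for the same time, so that differences in inflation don't masquerade as differences between lobes.
2. Sample both lobes by the same rule, recording each site and its distance from the pleura.
3. Dehydrate, clear and infiltrate with wax on your normal lung schedule. Take care to remove trapped air, because bubbles cause strong artifacts.
4. Punch cores about 2 to 3 mm wide, and mark one end so that you can match the sections to the scan later.
5. Mount each core rigidly and let it reach the cabinet's temperature before you begin.
6. Use pixels of a few micrometers or smaller, and allow several hours per scan. Correct for drift, and apply phase retrieval during reconstruction.
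7. Cut an H&E section from the first core and match it to the corresponding virtual slice. Image quality varies from lab to lab, so this is the ordinary check that your settings capture the septa. Adjust exposure or pixel size if necessary.
8. Hold those settings constant for the remaining cores, alternating between upper and lower lobes in the scanning order.
9. Segment the airspaces with one consistent procedure, then section the cores. Describe any dimensions as those of embedded tissue, since routine processing causes some shrinkage.

There is no reason here to add a contrast stain or develop a drying protocol. Reserve the scanner and go ahead with unstained paraffin cores.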